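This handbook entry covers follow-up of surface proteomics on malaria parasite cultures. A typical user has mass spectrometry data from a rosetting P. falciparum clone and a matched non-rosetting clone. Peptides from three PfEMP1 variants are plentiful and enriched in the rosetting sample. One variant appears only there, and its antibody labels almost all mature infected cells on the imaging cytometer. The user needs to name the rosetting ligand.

1. Retain all three variants, including those with traces in the control. An exclusive, widely stained protein may be a passenger sharing cells with the real ligand.

2. Produce every NTS-DBLα together, since this region usually binds erythrocytes. Make the adjacent CIDRs as comparators and second immunogens. Extra constructs cost less than another immunization campaign.

3. Measure binding to uninfected erythrocytes at 100 µg/ml after an hour on ice, with known binding and non-binding domains. Peptide counts cannot show function.

4. Image rosettes after an hour at 37°C with 0.1–100 µg/ml IgG against each NTS-DBLα. Include IgG against an irrelevant variant to reveal nonspecific disruption.

5. Label both clones with every antibody. Stained fractions p and q must overlap by at least p + q − 1. Use CIDR antibodies, cross-adsorption and two-color imaging to exclude cross-reactivity, because co-display is poorly documented.

6. Name the ligand only when labeling, binding and disruption agree. Require both functional tests to fail before calling a passenger, because antibodies against true ligands occasionally fail to block.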